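Read the assay hastily, and you'll give the enzyme the wrong function. Certain oxygenases make a ring containing two linked oxygens, but with the customary iron supplement you can recover an isomer instead, probably because loose iron breaks that link. Anything we add to do one job may also remodel what we are trying to identify.

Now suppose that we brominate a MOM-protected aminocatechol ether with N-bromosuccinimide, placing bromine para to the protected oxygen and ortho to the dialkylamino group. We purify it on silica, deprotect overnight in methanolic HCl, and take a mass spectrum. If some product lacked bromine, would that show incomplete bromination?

Our acid stands where the iron stood, and the carbon–bromine bond is our fragile link. We could undo a successful bromination, blame the earlier step, and waste a week forcing it harder.

So the inference fails. On this very electron-rich ring, HCl can remove bromine and even replace it with chlorine, probably after protonating that carbon. Check the intermediate before deprotection, and look afterwards for the chloride, 44 units below the ⁷⁹Br product. We still need acid, so make it HBr, whose released halogen can restore the bromide. Slowly add 4 equivalents of acetyl bromide in dry methanol at −60 °C. Give it half an hour cold and twelve hours at room temperature, then evaporate and collect the hydrobromide.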